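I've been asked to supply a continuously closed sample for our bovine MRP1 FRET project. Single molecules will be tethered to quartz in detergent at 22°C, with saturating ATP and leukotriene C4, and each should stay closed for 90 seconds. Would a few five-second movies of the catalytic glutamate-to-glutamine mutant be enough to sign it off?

Those movies would have me approve a protein that keeps opening. Under these conditions, mutant and wild type both open after around 30 seconds and reclose within seconds.

Vanadate raises wild type's closed occupancy, but whether it lengthens closures is unknown. I'll therefore compare it and the mutant against untrapped wild type, ligands present, using photostabilized dyes, low power and 300 ms frames. I'll score occupancy and bleaching-corrected dwells.

The mutant can mark the closed peak. I'll approve vanadate only if its closures clearly exceed untrapped ones and cover our 90 seconds.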